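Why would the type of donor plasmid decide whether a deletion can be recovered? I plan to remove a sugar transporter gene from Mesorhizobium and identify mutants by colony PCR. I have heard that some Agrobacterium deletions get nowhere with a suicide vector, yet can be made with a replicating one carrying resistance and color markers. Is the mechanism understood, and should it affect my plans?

The cause is unknown. Replication may allow more time for recombination, or the markers may expose rare recombinants among background colonies. The designs differ in both respects.

The effect is known for the Chry5 T-DNA, so in Mesorhizobium it is a reason to check. If your vector stalls, test selection with no-DNA cells, delivery with a replicating plasmid bearing the same resistance, and integration by junction PCR. Harsher counterselection cannot produce a crossover. Begin conventionally, and try a marked replicating donor if the controls pass but integrants never appear.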